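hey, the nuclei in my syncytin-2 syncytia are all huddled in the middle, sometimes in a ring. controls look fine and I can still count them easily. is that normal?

Yes, that's normal. Nuclei commonly gather in a central cluster or ring in syncytia made by syncytins and other viral-type fusogens. Once the cells share a cytoplasm, their microtubules and centrosomes reorganise and draw the nuclei together, often around a pooled Golgi and other organelles, which is why the middle of a ring can look empty. It tends to be more obvious in larger, older syncytia.

Since your controls look fine and you can count the nuclei, there's nothing to fix. Carry on with the same threshold for a syncytium, usually three or more nuclei, and fix every condition at the same time after transfection. The fraction of all nuclei that lie inside syncytia is a better measure than the number of syncytia, which can fall as they merge.

Choose fields at random or at preset positions, because those clusters draw the eye, and use the cell outline or a cytoplasmic marker to decide which nuclei belong together. If you later automate the counting, check a few images by hand, as software tends to merge tightly packed nuclei.

Should a future run fuse so strongly that the nuclei pile up or the syncytia start lifting off, just fix several hours earlier or use less plasmid.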